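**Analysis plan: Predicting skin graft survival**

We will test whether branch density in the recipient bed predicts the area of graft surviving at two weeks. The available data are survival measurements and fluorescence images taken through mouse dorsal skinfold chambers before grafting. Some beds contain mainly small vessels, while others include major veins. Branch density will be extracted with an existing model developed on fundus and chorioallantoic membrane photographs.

The natural first move is to skim the overlays and regress survival on automated density. However, the model may convert major veins into false networks with repeatedly marked junctions, inflating counts severalfold while preserving length. Our predictor would then partly measure vein size.

One assessor will therefore first mark qualifying forks in the widest-vessel regions, blind to tracings and outcomes. We will then examine enlarged tracings for within-vein loops and duplicate markers, and compute automated/manual ratios. If false junctions are widespread or vary by bed type, the regression will use manual counts.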